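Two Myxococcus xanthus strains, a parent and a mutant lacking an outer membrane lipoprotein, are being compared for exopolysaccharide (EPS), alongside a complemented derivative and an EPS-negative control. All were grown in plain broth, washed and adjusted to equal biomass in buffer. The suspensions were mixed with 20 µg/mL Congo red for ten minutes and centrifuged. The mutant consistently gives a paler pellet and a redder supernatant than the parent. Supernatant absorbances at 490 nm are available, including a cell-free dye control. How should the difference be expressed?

Start from what colors a sample. Approximately, bound dye B equals biomass M multiplied by binding per unit biomass q:

B = M × q.

It follows that

B(mutant)/B(parent) = [M(mutant)/M(parent)] × [q(mutant)/q(parent)].

When cells grow on Congo red agar, the dye can inhibit an envelope mutant and shrink the biomass ratio. Paleness can then arise with normal EPS, which is why such plates call for survival counts and independent stains.

These cells finished growing before they met the dye, and their biomass was matched. The biomass ratio is therefore one, and the ordinary binding calculation applies.

Within the linear range, absorbance is proportional to the dye left in solution. Subtract the buffer blank from each reading and calculate the fraction bound:

f = 1 − A(sample)/A(cell-free dye).

Since every tube received the same amount of dye, relative binding is f(mutant)/f(parent). Calculate this for each replicate, and do likewise for the complemented strain and negative control. Report the mean and spread as reduced Congo red binding, consistent with less cell-associated EPS.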